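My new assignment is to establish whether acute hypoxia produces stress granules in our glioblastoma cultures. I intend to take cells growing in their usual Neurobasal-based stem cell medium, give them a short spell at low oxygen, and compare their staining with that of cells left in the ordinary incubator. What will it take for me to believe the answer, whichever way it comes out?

A positive would be easy to believe. A negative wouldn't, because Neurobasal may itself stop granules from forming. The firm ground is pyruvate-free DMEM, where U3024 cells respond within an hour below 1% oxygen and U251 cells within two. Pyruvate probably explains the difference, but that's unproven, so I should replace the whole medium.

I'll borrow the U3024 routine of an hour in serum-free, high-glucose DMEM with glutamine and no pyruvate before exposure. That timing might not carry over to our cultures, so my first run will also check it. Normoxic controls get the same handling. I'll remove half the medium, flush with nitrogen for ten minutes to get below 1%, and use separate chambers for one and two hours, reflushing the longer one halfway.

I could also lose a real response at the bench, since U251 granules dissolve within 15–30 minutes of reoxygenation. I'll fix on opening and score the percentage of cells with cytoplasmic foci containing both TIAR and G3BP2. No culture goes down as negative until I've exposed it in pyruvate-free DMEM.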